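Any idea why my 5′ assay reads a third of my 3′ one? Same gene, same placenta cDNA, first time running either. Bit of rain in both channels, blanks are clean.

My best bet is 3′ bias in the cDNA, especially if it was primed with oligo(dT). Reverse transcriptase often stops before the 5′ end, and placental RNA is often partly degraded, so a threefold gap is unsurprising. Remaking the cDNA with random hexamers, ideally from RNA with a RIN above 7, should narrow it.

The next possibility is that the 5′ assay amplifies poorly, as those regions are often GC-rich. Move the threshold to include the rain and see whether the gap closes much. Then run both assays across a 55 to 65 °C annealing gradient on a template with equal copies of each target, such as a synthetic fragment or linearised plasmid. Digested genomic DNA also works if each amplicon sits within one exon.

If the 5′ assay reads low on that DNA too, try 45 cycles with a two-minute extension, and redesign it if that fails. If they agree on DNA, the assays are fine and the difference is in your cDNA.

A gap that survives good RNA and random priming may be real, since placenta uses alternative promoters for many genes. Check that your 5′ exon is in the placental isoforms, which is worth doing before ordering anything. If you just want expression levels, use an assay in shared exons and keep the priming the same across samples.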